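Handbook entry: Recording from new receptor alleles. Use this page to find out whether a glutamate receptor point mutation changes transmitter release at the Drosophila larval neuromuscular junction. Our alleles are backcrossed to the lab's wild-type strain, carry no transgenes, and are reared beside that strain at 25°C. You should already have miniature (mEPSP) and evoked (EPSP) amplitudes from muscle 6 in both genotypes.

1. Read the stock record. A muscle Gal4 driver can itself shrink miniatures and raise release, and rearing near 30°C can limit compensation. These larvae have no driver and grew at 25°C, so wild type is the correct baseline.
2. Divide mean EPSP by mean mEPSP at each junction, because this estimates the number of quanta released.
3. Compare mutant directly with wild type, since their backgrounds match. Smaller miniatures with more quanta and an unchanged EPSP indicate full compensation.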